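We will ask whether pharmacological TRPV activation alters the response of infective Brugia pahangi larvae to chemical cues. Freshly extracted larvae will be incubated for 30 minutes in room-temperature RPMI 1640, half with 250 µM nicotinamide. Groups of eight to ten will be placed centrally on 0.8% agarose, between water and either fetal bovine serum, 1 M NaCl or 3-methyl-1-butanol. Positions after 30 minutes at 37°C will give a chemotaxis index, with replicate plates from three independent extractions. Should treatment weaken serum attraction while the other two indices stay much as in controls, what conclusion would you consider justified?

Let's follow the larvae through and ask what each step does besides its job. Both groups get the same RPMI, room-temperature wait, transfer and warm agarose, so cooling or drying could blunt responses overall but shouldn't single out treated larvae heading for serum. RPMI already contains nicotinamide, but only about 8 µM, far below our dose. Adding 250 µM barely changes pH or osmolarity, and the little carried onto the plate is diluted away.

Could nicotinamide simply make them sluggish? Overstimulating TRPV channels can affect nematode movement, so we should take that seriously. But slowing large enough to keep larvae from reaching serum should also pull their salt and alcohol responses towards zero, since they cross the same surface in the same time. Those indices hold steady. Provided the controls show real responses to those cues, we have a built-in movement control, and general sluggishness is an unlikely explanation.

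Then we ask what else nicotinamide touches. It feeds NAD metabolism and inhibits sirtuins, so we can't assign its target from behaviour alone. Still, it is an established agonist of nematode OSM-9/OCR-type TRPV channels, and a cue-specific change after only 30 minutes fits sensory activation or desensitisation better than a broad metabolic disturbance.

So we can conclude that nicotinamide selectively weakens attraction to serum among the cues tested, while leaving the larvae able to move and respond to the others. That supports a role for TRPV signalling in the response to host serum, although proving that the channel is the target would take receptor-level or knockdown evidence.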